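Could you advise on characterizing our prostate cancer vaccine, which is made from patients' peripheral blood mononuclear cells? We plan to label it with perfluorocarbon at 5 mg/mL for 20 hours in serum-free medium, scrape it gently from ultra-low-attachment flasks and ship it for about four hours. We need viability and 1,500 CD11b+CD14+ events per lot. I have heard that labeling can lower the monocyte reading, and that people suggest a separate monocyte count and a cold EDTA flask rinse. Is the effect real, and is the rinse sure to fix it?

Yes, the effect is real, and yes, you need the separate count. Under your conditions, at least one emulsion reduces the measured CD11b+CD14+ fraction to around a tenth of the cultured unlabeled value while overall viability stays similar. That includes cells from some prostate cancer patients, and it happens despite those flasks and gentle scraping.

The rinse is only worth trying. Labeled monocytes are said to cling to plastic, but they might instead die or lose surface CD14, and rinsing would fix neither. Here is how I would proceed.

1. Split each patient's cells into labeled and unlabeled cultures. Harvest them the same way, ship them together and phenotype both.

2. Before production, run one pair with counting beads and stains for viability, CD45, CD11b, CD14, HLA-DR and CD33. Count live monocytes by CD33 and HLA-DR, ignoring CD14, and compare yields per cell seeded. Give this the most care, since it separates absent cells from cells that merely miss your gate.

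3. If the yields match, repeat in more patients and go ahead, gating without CD14 wherever it is faint.

4. If the labeled yield is lower, use it to size your lots. This is the time to try the cold EDTA rinse. Add the rinsed cells to the harvest, recount, and keep the step only if it helps.

5. For the first acquisitions, assume 5–12% of the unlabeled CD11b+CD14+ frequency and use the bottom of that range. A 6% baseline would call for 1,500 / (0.06 × 0.05), or 500,000 live CD45+ singlets. This does tighten the estimate, though it puts no cells back and cannot make the CD14+ cells typical of all monocytes.

Do not substitute lymphocyte, total CD11b+ or CD11b+CD16+ percentages. The first shows no similar fall, and the others rise or fall by donor. Put a post-labeling monocyte count beside viability on every lot record, and run the pilot pair before scheduling production.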